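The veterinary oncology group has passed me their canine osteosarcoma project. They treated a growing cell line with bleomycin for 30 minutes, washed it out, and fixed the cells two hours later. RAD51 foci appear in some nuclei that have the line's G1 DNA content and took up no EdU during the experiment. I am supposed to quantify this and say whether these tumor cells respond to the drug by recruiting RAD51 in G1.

A G1 nucleus with foci can arise in two ways. Either it was damaged in G1, or its mother was damaged in G2 or mitosis and then divided. Both histories give the same DNA content and no EdU, and I cannot count on a tumor line's checkpoint to prevent the second. These images therefore establish only G1 at fixation.

I will repeat the treatment, crossing bleomycin or mock with nocodazole or vehicle. Nocodazole goes in an hour ahead and stays until fixation, so it must be in the washes and recovery medium too. I will titrate from 50 ng/mL to the lowest dose giving accumulated mitoses without anaphases or telophases.

After removing EdU-labeled cells, mitoses and nuclei with doubled DNA, I will score around 200 G1 nuclei per group, three times independently, and subtract the matched mock values. I also need S/G2 foci to persist in nocodazole.

Whatever induction remains supports recruitment in G1, while whatever disappears was probably inherited. For overnight recovery I would track live cells, because prolonged arrest itself damages DNA.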